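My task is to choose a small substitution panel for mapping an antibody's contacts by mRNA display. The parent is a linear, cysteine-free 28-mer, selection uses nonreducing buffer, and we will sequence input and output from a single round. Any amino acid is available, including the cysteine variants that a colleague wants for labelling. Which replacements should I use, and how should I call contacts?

Amplification bias accumulating over successive rounds would be the standard worry, but we have only one round. More relevant is that a small panel lets each replacement stand for the loss of the original residue. A newcomer that impairs recovery by itself will make innocent positions look essential. Reusing the labelling variants as my only probes could therefore exaggerate the footprint.

PepSeq, which also uses peptides tagged with nucleic acid, gives grounds for suspicion. There, one introduced cysteine usually reduces enrichment even in distant flanks, with no net benefit from pairing. Disulfides are an untested explanation. Other flanking substitutions scatter widely in both directions. None of this is established for mRNA display, so I need an internal check.

I'll use alanine, serine, aspartate, lysine and leucine throughout, adding cysteine as a separate series, all in triplicate with wild type. Trimming will tell me which positions are flanks. If cysteine carries a penalty, its median enrichment ratio to wild type across those positions should fall below one. I'll call contacts only where most replacements abolish binding, and never from cysteine alone.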